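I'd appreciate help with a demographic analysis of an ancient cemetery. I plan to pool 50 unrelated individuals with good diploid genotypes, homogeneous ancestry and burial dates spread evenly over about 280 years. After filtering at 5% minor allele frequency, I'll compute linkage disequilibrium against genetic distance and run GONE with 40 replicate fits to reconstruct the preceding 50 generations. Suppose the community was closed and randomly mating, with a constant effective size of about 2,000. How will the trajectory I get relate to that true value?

GONE was developed for samples from a single generation, and it assumes that everyone's chromosomes have had the same time to recombine. Your burials span roughly ten generations, so two individuals are typically three or four generations apart.

That matters because the signal comes from haplotypes shared between individuals. Associations present in early burials have partly recombined away by the later ones, while new associations are absent from the early burials. Pooling weakens linkage disequilibrium by roughly 3% at 1 centimorgan and 15% at 5 centimorgans. GONE reads weak long-range disequilibrium as a large recent population. The loss looks modest, but it falls on the distances that define the last few generations, so their estimates can shift considerably more.

Pooling dates could also add disequilibrium by mixing different allele frequencies. However, ten generations at a size of 2,000 produce differentiation of only about 0.0025, far too little to compensate. Your 40 fits all use the same sample, so their agreement won't reveal the bias.

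I would expect a trajectory near 2,000 in the older part, rising spuriously over roughly the last five to ten generations, perhaps by tens of percent to twofold or more. With 50 people the exact shape will be noisy, but it will tend to suggest growth that never happened. Use a method that models sampling dates, such as HapNe-LD with your burial dates supplied, and run GONE on simulated constant populations sampled across the same 280 years before interpreting any upturn.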